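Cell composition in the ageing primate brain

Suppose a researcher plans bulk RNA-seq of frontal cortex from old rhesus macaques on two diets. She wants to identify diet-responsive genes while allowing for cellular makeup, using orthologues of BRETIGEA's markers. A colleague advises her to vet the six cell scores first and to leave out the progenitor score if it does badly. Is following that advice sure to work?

Without vetting, she will get six plausible columns of numbers whether or not the genes behind them share any signal. In aged human prefrontal and temporal cortex, the oligodendrocyte progenitor (OPC) markers share very little. They correlate at around 0.1, against roughly 0.4–0.8 for other types, and OPC estimates move when the marker selection changes. Entering such a score in a model gives false assurance that OPCs have been dealt with.

Will vetting tell her whether her own score is internally consistent? Yes, because it measures that directly. Whether dropping a poor score improves differential expression is still open, as the five-type approach has been used without being compared with models retaining OPCs. The human finding also cannot decide the matter for macaques, so she should proceed as follows.

1. Map the ranked markers to macaque orthologues and prepare normalised, log-scale expression values.
2. For each type, compute Pearson correlations across animals for all pairs of the top 100 markers, and take the median.
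3. Repeat with random genes of similar expression, which reveal how much correlation arises without any selection for cell type.
4. Draw 25 markers at random from each type's top 250 and estimate composition, for 100 rounds in all. Equal numbers keep the comparison fair.
5. Correlate each type's estimates between rounds.
6. Judge whether OPC markers reach about 0.4, stand well clear of the random genes, and yield estimates as repeatable as the rest. The figure is a guide.

A pass does not certify true cell proportions, and a failure does not explain itself. The outcome is nevertheless enough to choose a model. She should include all six scores if all are coherent and stable. If OPCs alone fail, she should state that their changes go unmodelled and adjust for neurons, astrocytes, oligodendrocytes, microglia and endothelial cells.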